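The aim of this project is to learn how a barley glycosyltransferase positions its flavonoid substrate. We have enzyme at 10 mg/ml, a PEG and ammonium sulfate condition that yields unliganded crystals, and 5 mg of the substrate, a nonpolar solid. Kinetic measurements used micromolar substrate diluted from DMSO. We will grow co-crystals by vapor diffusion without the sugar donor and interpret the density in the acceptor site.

The first analysis will establish whether the substrate stays dissolved in the drop. The kinetics cannot answer this, because crystallization requires nearly millimolar substrate, which diluted DMSO may fail to hold. Heavy precipitation could stop growth altogether.

Two 10 mM stocks will be made, one in DMSO and one in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume with 5 mM Tris-HCl pH 8.0. Drops will receive 1 µl enzyme, 1 µl reservoir and 0.2 µl of either stock. The surfactant is thought to retain ligand in micelles, but experience with it is slight and its value for this enzyme is unknown.

Both arms will include controls omitting enzyme or substrate. Solid that forms without enzyme will be scored as substrate insolubility, and solid without substrate as probable intolerance of vehicle or reservoir.

DMSO will be retained if it yields the complex. If it precipitates heavily, we will pursue the Cremophor arm before any dose reduction, to protect occupancy. Substrate orientation will be reported only where an omit map supports it.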